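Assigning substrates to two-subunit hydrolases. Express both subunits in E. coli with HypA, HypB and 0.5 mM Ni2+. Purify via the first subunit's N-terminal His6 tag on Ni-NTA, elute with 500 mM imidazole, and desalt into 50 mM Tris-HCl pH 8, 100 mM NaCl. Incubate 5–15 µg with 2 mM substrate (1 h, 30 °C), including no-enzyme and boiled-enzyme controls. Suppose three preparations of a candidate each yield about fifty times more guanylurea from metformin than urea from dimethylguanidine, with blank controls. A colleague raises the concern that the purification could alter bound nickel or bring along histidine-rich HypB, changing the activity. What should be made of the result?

Let's follow the enzyme. It receives nickel in the cell, helped by HypA and HypB, then binds the column with its partner subunit. It meets 500 mM imidazole briefly before desalting. Imidazole could remove loosely held nickel, but a buried site should exchange slowly, and the activity shows that working enzyme survives. Empty sites would lower turnover on both substrates together. To reverse a fiftyfold preference, we would need a drastically different active site, which is unlikely with nickel supplied throughout expression.

HypB might accompany it, but HypB is a nickel-delivering GTPase with no expected activity on either substrate. At most, it should alter how much enzyme is active.

Our enzyme then spends an hour in mild buffer, and here it could run short of metformin. Guanylurea cannot exceed 2 mM, so urea must be about 40 µM or less, making its calibration important. Metformin depletion would compress the ratio, however, so it cannot create the preference.

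We should assign the candidate as a metformin hydrolase that strongly prefers metformin to dimethylguanidine at 2 mM. Fiftyfold is an endpoint ratio and may understate the rate difference, which early time points would establish. Nickel occupancy matters for absolute specific activity, but the assignment stands.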